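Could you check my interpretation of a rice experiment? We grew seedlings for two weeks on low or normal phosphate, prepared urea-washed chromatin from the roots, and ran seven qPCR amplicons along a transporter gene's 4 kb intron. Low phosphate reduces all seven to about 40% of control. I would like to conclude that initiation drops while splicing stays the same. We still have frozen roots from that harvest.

Faster splicing could also look flat, because slowly degraded lariats left on chromatin can cancel the nascent gradient. Tile total RNA from those roots, calibrating against genomic DNA. If the control declines 5' to 3', a rising treated/control ratio suggests slower splicing. If the control rises, it suggests faster splicing.

Fit both fractions' ratios using S(x) = F[(L − x)/v + 1/ks + fx/kd], with position x, intron length L, initiation F, independently constrained elongation speed v, processing rate ks and lariat degradation speed kd. Fix the retained fraction f at 1 for total RNA and fit it for chromatin, where evidence for retention remains indirect.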